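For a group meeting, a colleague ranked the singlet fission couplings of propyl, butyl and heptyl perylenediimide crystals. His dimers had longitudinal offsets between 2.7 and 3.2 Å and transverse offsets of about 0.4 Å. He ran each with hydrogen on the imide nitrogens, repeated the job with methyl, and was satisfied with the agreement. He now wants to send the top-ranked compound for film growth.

The ranking is not yet supported. At these offsets, the real chains probably place hydrogens over the adjacent π core. Both of his models delete those atoms, so their agreement says nothing about convergence. Restoring the contacts can strengthen one coupling and weaken another, by up to roughly twofold, which rules out a common scaling factor.

He should return to the untrimmed structures and locate the contacts. Each affected chain needs to be kept through the contacting atoms, and never cut shorter than ethyl, with its crystal orientation and the stack geometry preserved. He should then recompute the couplings and compare each affected dimer with its full-chain counterpart at one affordable level, lengthening the cap wherever they disagree. Ethyl has only narrow computational support, so this comparison matters. Checking excitation energies cannot replace it, since orbital nodes at nitrogen make them insensitive to the substituent.

A compound should go forward on coupling grounds only if its advantage is clearly larger than the remaining discrepancy between capped and complete models.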